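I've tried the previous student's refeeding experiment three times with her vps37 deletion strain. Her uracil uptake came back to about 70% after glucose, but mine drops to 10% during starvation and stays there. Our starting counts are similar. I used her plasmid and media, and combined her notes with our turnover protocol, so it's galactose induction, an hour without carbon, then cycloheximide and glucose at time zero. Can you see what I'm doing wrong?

My best bet is the cycloheximide, which probably came from the turnover protocol rather than her experiment. At the usual 100 µg/mL, it prevents detectable return of internalized Fur4 to the surface in vps37 cells, so uptake stays low despite the glucose. How it does this is unknown. You shouldn't need it, because glucose represses the GAL promoter and little transcript should remain after an hour without galactose. Leave it out, and check whether her notes actually mention it.

These are the causes I'd consider, in order:

1. Cycloheximide is preventing recovery. Split one starved culture into 2% glucose alone, glucose plus cycloheximide, and continued starvation. Measure uptake before starvation and at 0, 15, 30, 60 and 90 minutes after refeeding. I'd expect only the glucose-alone sample to recover, within about an hour.

2. Your starvation is harsher than hers, or the cells aren't reviving. If neither refed sample recovers, check that the drug-free culture resumes growth. Then compare 30 and 60 minutes of starvation, using prewarmed medium, quick washes and good aeration. Keep uracil out, since it both downregulates Fur4 and competes with the label.

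3. The strain isn't what the tube says. Wild type would give similar starting counts, then degrade its Fur4 and never recover. Confirm the deletion by PCR and use fresh transformants from her frozen stock.

Run wild type alongside and save a pellet at each time point. If dropping the drug doesn't help, a blot will show whether Fur4 was destroyed or is still present but inactive or stuck inside. If it's GFP-tagged, just look: starved vps37 cells should have bright spots beside the vacuole, whereas wild type should have signal inside it.

To show that the recovery comes from old protein, add glucose for 20 to 30 minutes after induction, before starving, so that the transcript decays and Fur4 in transit reaches the surface. Uptake should then recover in the mutant without a rise in total Fur4. If it still fails, ask her for the raw sheet from a successful run and compare the timings.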